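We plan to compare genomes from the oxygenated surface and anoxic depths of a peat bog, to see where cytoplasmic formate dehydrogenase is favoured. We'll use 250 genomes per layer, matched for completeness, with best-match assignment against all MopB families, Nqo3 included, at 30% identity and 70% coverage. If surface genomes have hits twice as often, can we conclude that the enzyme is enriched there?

Your comparison counts proteins by resemblance, in groups that may differ in what else resembles the target. Alignment scores are nearly blind to one missing catalytic residue, so a group rich in inactive relatives can seem rich in the enzyme.

Complex I is common in aerobes, and its cofactor-less Nqo3/NuoG subunit can match formate dehydrogenase best even when Nqo3 references are available. If your surface genomes carry more NuoG, that might produce the whole difference.

You could claim only an excess of formate dehydrogenase-like homologs until every hit has been checked for its metal ligand. Translate the genes without truncating them at selenocysteine, and align them with both families, including an enzyme of known structure. Count only genomes with cysteine or selenocysteine at the ligand position. For each layer, give the fraction of hits excluded, then repeat the comparison with and without fragments and ambiguous candidates.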